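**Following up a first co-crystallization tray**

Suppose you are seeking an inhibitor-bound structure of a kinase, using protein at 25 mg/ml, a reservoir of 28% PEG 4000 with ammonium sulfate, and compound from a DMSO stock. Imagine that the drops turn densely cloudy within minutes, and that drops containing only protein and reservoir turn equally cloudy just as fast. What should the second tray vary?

1. Read the plainest drop first, because it shows whether any addition is needed to cause the trouble. Here, protein and reservoir precipitate just as heavily by themselves, so the base condition needs attention.
2. Leave the inhibitor stock alone. Replacing DMSO is appropriate when adding the stock is what spoils the drop. That is the case for 108600 with CK2α1 in PEG/ammonium sulfate, where a Cremophor EL, ethanol and PEG 400 stock gives crystals. A new solvent cannot correct precipitation that occurs with no stock present.
3. Spin the protein and recheck its concentration, so that you start from a clear sample of known strength.
4. Lay out a grid of 5, 10, 15 and 20 mg/ml protein against 12, 15, 18, 21, 24 and 27% PEG. Rapid, dense precipitation usually signals too much supersaturation, and lowering either concentration reduces it.
5. Hold salt, pH and temperature constant, so that differences between wells can be interpreted.
6. Choose the conditions that give crystals or lie near the boundary between clear and cloudy, and add the inhibitor there from the existing DMSO stock.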